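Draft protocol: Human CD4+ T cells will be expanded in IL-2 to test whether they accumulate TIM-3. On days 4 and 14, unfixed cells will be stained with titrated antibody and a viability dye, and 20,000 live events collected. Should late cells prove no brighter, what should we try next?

Comments: Dying cells are the usual worry in older cultures, but the live gate excludes them. However, accumulation is being judged from outside a sealed compartment, and unreachable material reads as absent. Similarly, stains of whole mouse embryos can miss RNA that sections reveal, possibly because probes penetrate poorly. Here the membrane excludes antibody, so real accumulation could be dismissed.

In CD8+ cultures, surface TIM-3 can fall over this interval while the total rises, because late cells hold much of it internally. For CD4+ cells this is only a suspicion, which paired measurements should settle.

1. Surface-stain two aliquots per harvest, using a fixable viability dye.
2. Fix both in 2% paraformaldehyde for 15 minutes, then try 0.1% Triton for five.
3. Block, and restain only one, checking background on TIM-3-negative cells.
4. Compare surface and total trends, confirming the latter by whole-cell immunoblot.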